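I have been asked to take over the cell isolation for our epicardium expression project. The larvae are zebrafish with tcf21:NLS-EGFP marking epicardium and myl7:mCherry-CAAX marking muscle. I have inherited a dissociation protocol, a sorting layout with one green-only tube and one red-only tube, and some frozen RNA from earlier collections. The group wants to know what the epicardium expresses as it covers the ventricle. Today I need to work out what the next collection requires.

I should locate any green-and-red cells in intact hearts before letting the sorter throw them away. At 96 hours post fertilization, weak mCherry marks a subset of ventricular epicardial cells. The inherited layout would lose part of the very tissue we care about and probably favor the outflow tract. General epicardial markers would not warn me, because both regions express them.

So the confocal comes first. I need age-matched hearts, a sensitive red channel and regional counts from single planes. The pattern has only narrow support, and I cannot assume it at other ages.

Those counts also tell me the cost. With V ventricular cells, O outflow tract cells and a ventricular fraction f discarded, the outflow tract share moves from O/(O+V) to O/[O+(1−f)V], assuming equal recovery.

If the cells prove epicardial, I will give live double-positive singlets their own tube and check that their sarcomeric transcripts are low relative to cardiomyocytes. I will also relabel the frozen green-only RNA as probably enriched for outflow tract and only partly representative of the ventricle.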